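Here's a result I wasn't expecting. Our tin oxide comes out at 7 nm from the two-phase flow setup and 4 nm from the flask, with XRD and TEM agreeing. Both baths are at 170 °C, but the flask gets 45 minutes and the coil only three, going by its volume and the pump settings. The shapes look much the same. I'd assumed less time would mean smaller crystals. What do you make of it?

Most likely the coil makes fewer nuclei. Size depends largely on how many crystals share the tin, and tin oxide ripens very slowly at 170 °C, so the flask's extra time adds little. I'd consider three causes:

1. The coil retains water and other volatiles, such as HCl from a chloride precursor, that escape an open flask. These can alter nucleation and speed growth. Run the flask recipe in a pressure-rated vial and see whether it approaches 7 nm.
2. The second phase takes part. An aqueous carrier supplies water and can extract acid or ligand, and would be my first suspect if you use one. Add some carrier to a second sealed vial and compare.
3. The heating histories differ. A slowly warming flask can form many seeds on the way up and may sit well below bath temperature, while the coil heats in seconds. Measure inside the flask, and try injecting precursor into preheated solvent.

Start by sampling the flask at 3, 10 and 45 minutes, since a steady 4 nm confirms that time isn't controlling size. Also time a droplet through the hot coil and compare yields, because your three minutes is only nominal.

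If you want 4 nm from flow, try less water, more ligand or a bath 10 to 20 °C cooler, one at a time. If water is your carrier and the outlet is open, reduce it gradually and watch for deposits, since its steam may be keeping the coil clear.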